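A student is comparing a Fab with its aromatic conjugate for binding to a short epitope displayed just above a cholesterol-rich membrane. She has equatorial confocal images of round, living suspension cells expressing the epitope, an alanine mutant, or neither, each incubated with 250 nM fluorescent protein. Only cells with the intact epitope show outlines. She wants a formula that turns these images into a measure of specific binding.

These membranes belong to living cells, so they already carry a glycocalyx. That matters when we separate the signal into its sources.

Write the outline intensity as I = B + N + S, where B is background, N is epitope-independent binding and S is specific binding. Dividing by background gives R = 1 + N/B + S/B. Cells without epitope give R₀ = 1 + N/B. Under matched conditions, it follows that S/B = R − R₀.

On bare, cholesterol-rich synthetic vesicles, an aromatic conjugate can make N much larger than it is on cells, probably because the carbohydrate layer is missing. Such vesicles call for roughly 3 mol% PEG2000-lipid before they can represent a cell. Here the surface is the real one, and the dark control cells show that N is negligible.

She can therefore use the ordinary calculation. She should measure R for at least 20 cells per condition, subtract each protein's mean R₀, confirm that the mutant gives about zero, and compare the two proteins. The result describes binding at this concentration and is not an affinity.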